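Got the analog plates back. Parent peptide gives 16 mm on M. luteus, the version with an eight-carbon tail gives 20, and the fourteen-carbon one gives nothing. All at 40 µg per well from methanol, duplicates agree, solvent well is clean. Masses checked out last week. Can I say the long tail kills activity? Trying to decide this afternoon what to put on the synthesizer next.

Not yet. My best bet is that the C14 analog isn't moving through the agar. Long tails promote aggregation and sticking, so a potent lipopeptide can give no zone. For now, you can only say "no zone at 40 µg."

The likely explanations, in order, are:

- It diffuses poorly. Spot 5 µL containing 1 to 5 µg directly on a seeded lawn, alongside C8 and methanol. Clearing under the drop tomorrow would show that it's active.
- It precipitated as the methanol dispersed. Look for a deposit in the well, and try a DMSO stock.
- It really is less active, since chain length often has an optimum.
- The dose is too high. A hydrophobic peptide can give a zone at a few micrograms and none at ten times that, though why and how often are unclear. Run all three at 0.04, 0.4, 4 and 40 µg, using the same stocks and a constant methanol volume.

Settle it with broth MICs on all three, using twofold dilutions from 64 to 0.06 µg/mL and about 5 × 10⁵ CFU/mL. Use polypropylene plates, keep DMSO at 1 to 2%, and include solvent controls and uninoculated peptide wells to catch precipitation. Read every concentration at 24 hours, or 48 if growth is thin.

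This afternoon, I'd make C10 and C12, which are useful whichever way C14 turns out. If the tail goes on last, make one batch of peptide and split the resin before acylation, keeping some back for C6 or C16 once you have the MICs. Check hemolysis before picking a winner, because it tends to rise with tail length.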